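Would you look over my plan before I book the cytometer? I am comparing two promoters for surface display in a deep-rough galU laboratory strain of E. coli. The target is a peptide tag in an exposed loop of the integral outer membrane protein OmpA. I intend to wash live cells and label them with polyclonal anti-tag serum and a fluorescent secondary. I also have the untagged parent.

Go ahead with live staining as planned. Deep-rough strains call for dilute formalin before washing when the target is a loosely attached, amino-bearing capsule, which probably detaches during handling. Your tag belongs to a protein that spans the outer membrane, so ordinary washes will leave it in place. Early fixation has no loss to prevent and could alter the tag.

Grow several independent cultures for each promoter to the same density, wash, and put equal numbers of cells into each tube. Incubate with anti-tag serum for an hour at 4°C, using the dilution that best distinguishes tagged cells from the parent. Rinse in PBS with 1% BSA, add secondary for an hour on ice, and rinse again before acquisition. You can fix at that point if your facility requires it.

Run the untagged parent and secondary-only tubes with the same instrument settings. Subtract the secondary-only mean from each stained mean, then compare promoters using cultures as your replicates.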